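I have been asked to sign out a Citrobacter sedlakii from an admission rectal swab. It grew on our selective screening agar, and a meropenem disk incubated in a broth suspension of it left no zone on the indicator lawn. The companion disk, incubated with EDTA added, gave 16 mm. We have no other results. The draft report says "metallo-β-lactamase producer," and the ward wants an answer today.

I can only report "mCIM/eCIM positive; carbapenemase and class unconfirmed." At this heavy inoculum, the species' chromosomal serine enzyme, SED-1, may exhaust the disk, and EDTA may suppress the cells, mimicking enzyme inhibition. Evidence for that mechanism is thin, so I need carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. I will also repeat the mCIM with imipenem and imipenem-relebactam disks beside serine and metalloenzyme controls. Recovery with relebactam would support a serine enzyme. Real metalloenzyme producers can look susceptible and PCR negative, so precautions stay until inhibitor testing or sequencing settles it.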